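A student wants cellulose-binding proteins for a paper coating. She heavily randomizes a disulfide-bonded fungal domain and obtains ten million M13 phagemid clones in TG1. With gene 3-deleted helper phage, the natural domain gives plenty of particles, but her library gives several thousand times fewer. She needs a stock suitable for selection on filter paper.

1. Why can routine superinfection fail here? TG1 has F pili, which may let phagemids spread harmful variants among producers. This cause remains unproven.

2. What should she do instead? She should purify plasmids from the library grown without helper, then electroporate F-negative DH5alpha already carrying helper DNA, aiming for 30 million transformants. These make the phage, while TG1 serves for cloning, recovery and titering.

3. How can she check for suppression? She can superinfect parent, library and mixed cultures. A mixture yielding far below its parent share indicates suppression.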